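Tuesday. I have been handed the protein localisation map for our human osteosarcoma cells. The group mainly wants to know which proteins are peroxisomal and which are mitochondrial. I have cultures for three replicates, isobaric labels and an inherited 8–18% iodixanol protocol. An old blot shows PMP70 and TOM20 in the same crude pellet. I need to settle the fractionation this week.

Profiles need only differ reproducibly, so that shared pellet rules nothing out. Stepped pelleting may beat our gradient for this pair, probably because doubling diameter quadruples sedimentation rate. I'll lyse gently, clear at 200 × g, take nine pellets up to 120,000 × g and keep the supernatant.

I expect most trouble from peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.

The evidence is thin, though, and labs differ. Pre-pelleted mouse liver separates well on denser iodixanol, with peroxisomes banding denser. I'll blot pilot fractions for both markers before committing.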